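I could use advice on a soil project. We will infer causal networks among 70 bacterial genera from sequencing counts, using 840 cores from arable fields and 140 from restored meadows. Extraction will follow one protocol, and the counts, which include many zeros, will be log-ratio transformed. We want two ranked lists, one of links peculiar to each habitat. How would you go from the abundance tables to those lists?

Start with the fact that one side of your comparison has six times the observations. Faint relationships emerge as data accumulate, so something common to two populations can seem to belong to the better-studied one. Throwing away the surplus curbs this illusion, at the price of missing that population's real peculiarities.

A single graph per habitat would probably exaggerate the arable-only links. Reducing everything to 140 cores could instead bury the true ones, making restoration seem to remove very little. For sparse linear Gaussian networks, the lost power is usually the greater harm. Your zero-heavy counts are different enough that I can only suspect the same balance.

I would provisionally use a different scheme for each list. Bootstrap the meadow cores at 140, with replacement, recording the fraction of graphs containing each link. For the arable list, bootstrap at the full 840 and subtract the meadow fraction. For the meadow list, repeatedly take 140 arable cores without replacement and subtract their fraction from the meadow one. Then simulate known network pairs with your sizes, zeros and transformation, and compare both schemes in both directions by area under the ROC curve. If the pattern carries over, full size should win or tie for arable links, and matching for meadow links.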